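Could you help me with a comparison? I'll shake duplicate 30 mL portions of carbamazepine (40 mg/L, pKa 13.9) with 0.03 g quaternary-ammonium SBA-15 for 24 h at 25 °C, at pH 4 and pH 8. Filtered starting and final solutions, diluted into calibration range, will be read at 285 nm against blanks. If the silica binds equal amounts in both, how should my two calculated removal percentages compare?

Absorbance at 285 nm comes from carbamazepine's conjugated ring system, and removal is calculated as 100 × (C₀ − C)/C₀ from the starting and final readings, corrected for dilution. Changing pH could move that band if it changed the molecule's ionisation. With a pKa of 13.9, however, only about one molecule in a million is deprotonated at pH 8, and the urea-type group is far too weak a base to be protonated at pH 4. You are measuring the same neutral species, with the same spectrum, in both. Each final reading is also compared with its own starting solution, so any constant difference in response would cancel.

Each flask contains 1.2 mg of drug and 0.03 g of silica, so equal amounts bound leave equal concentrations behind. For example, an uptake of 10 mg/g would remove 0.3 mg and leave 30 mg/L, giving 25% removal at either pH.

Your two calculated percentages should be the same, within the scatter of your duplicates.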